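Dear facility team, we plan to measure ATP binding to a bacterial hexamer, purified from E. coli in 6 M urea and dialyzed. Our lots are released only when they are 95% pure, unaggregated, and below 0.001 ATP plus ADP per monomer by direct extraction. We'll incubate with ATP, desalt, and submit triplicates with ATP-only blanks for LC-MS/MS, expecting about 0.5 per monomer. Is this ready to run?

Thank you for the details. You will be assigning a whole signal to one origin, which overstates it if another contributes appreciably. Brain-atlas software suffers this way when its error score includes the mistakes of the expert who placed the landmarks. In assays like yours, ATP and ADP, probably from the host, can survive urea and dialysis and be counted as fresh binding.

To matter, though, that background must be a meaningful share of the signal. Your release test already measures protein that never received ATP, and caps its contribution at about 0.2% of the expected value.

Please go ahead as written. Measure recovered protein, extract in 80% methanol with labeled standards, and we will subtract your ATP-only blanks and report occupancy per monomer.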